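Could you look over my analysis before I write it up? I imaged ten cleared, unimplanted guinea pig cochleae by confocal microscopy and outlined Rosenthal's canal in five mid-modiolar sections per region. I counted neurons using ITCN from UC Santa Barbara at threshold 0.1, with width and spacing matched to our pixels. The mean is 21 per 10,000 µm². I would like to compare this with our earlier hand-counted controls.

Go ahead and compare the densities as they stand. ITCN counts become substantially inflated when detection runs at 0.0, which is reportedly unavoidable in the version from the official ImageJ website. You used the Santa Barbara version at 0.1, so that cause is absent. Applying the 0.63 conversion meant for counts at 0.0 would wrongly remove over a third of your neurons.

Calculate both sets of densities as 10,000 × count / area in µm², and confirm that the older outlines followed the same anatomical boundaries and covered the same regions. Then summarise each cochlea and make your planned comparison, remembering that sections from one animal are not independent samples. Your mean sits comfortably near the 20 or so expected for unimplanted guinea pigs.

As routine quality control, have a few identical areas from each turn counted blind by hand. In the write-up, name the plug-in's source, list the threshold and size settings, and say that no correction was applied.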